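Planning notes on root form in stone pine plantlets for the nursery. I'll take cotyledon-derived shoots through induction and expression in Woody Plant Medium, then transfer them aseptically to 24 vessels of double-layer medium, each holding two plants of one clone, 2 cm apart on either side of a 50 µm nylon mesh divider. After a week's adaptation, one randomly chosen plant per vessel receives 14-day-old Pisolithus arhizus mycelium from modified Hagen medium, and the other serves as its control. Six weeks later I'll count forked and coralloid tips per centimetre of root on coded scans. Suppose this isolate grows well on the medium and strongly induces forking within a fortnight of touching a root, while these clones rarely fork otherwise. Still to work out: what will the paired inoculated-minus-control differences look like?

Let's draw one vessel: two plants, 2 cm of shared medium, and a mesh between them. The 50 µm openings will stop pine roots, but Pisolithus hyphae are only about 3–5 µm wide, so we have to ask whether the fungus reaches the control in time to matter.

For an isolate that grows well, we can take roughly 1–3 mm a day. That covers 2 cm in about one to three weeks, or sooner if the control's roots grow towards the divider. Adding a fortnight for forking, we have controls responding by weeks three to five. To stay untouched until week six, they would need the fungus to advance less than about half a millimetre a day, which is unlikely here.

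Could the head start preserve the contrast? It may preserve some, especially for coralloid tips, which need repeated rounds of forking. But we would be measuring earlier against later colonisation, and since these clones rarely fork unaided, nearly everything we subtract would itself be a fungal effect.

We should therefore expect forked tips on both plants, with paired differences that are modestly positive to near zero and substantially understate the true induction. To measure that induction, we should put inoculated and control plants in separate vessels, paired by clone, and check control roots for hyphae at harvest.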